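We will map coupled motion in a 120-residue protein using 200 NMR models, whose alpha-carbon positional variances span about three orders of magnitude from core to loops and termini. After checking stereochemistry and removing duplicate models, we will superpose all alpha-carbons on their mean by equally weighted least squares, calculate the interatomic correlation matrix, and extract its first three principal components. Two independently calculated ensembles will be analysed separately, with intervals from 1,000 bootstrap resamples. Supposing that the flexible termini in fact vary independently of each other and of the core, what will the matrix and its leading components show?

The thousandfold spread in variance matters because equal weighting lets the most mobile atoms steer the fit. Each model is shifted and rotated to accommodate its termini, and the whole core moves with it. As a rough illustration, twenty independent terminal atoms with variances of 100 Å² would add 20 × 100/120², or 0.14 Å², of shared translational variance, exceeding a true core variance of 0.1 Å². Rotation adds more.

We therefore expect false correlations even with independent termini. Neighbouring core atoms will appear to move together, some distant regions will appear opposed, and the termini will appear coupled to the core. The leading components are likely to be dominated or heavily contaminated by this rigid-body displacement. Agreement between ensembles and narrow bootstrap intervals will not validate them, since every analysis repeats the same bias.

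We will instead use variance-weighted maximum-likelihood superposition, with a core-only fit as a cross-check. Before interpreting any component as coupling, we will compare it with simulated independent displacements of matching variance, processed identically.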